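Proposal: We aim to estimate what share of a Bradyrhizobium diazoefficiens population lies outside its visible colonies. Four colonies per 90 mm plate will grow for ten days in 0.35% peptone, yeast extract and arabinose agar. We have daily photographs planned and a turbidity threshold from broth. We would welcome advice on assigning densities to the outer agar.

Review: The tempting shortcut is to let a value established in one material stand for another. Whatever was peculiar to the first then gets built into the answer. Chemists who expect copper granules to destroy pesticides as copper powder does overpredict their losses, probably because granules offer much less surface.

Here you would give the visible edge broth's threshold and draw a steep tail from it. Hazy agar may hide more cells, and a motile minority appears to run ahead, although their contributions are unknown. You would understate the very share you want.

Clear agar 4 mm out contains about 10⁷ CFU/ml, roughly 100 times that extrapolation, and gaps between colonies contain about 10⁸. The tail's shape and reach are not established, so measure them. Sample a transect from the outside inward, extending the pilot until counts reach the detection limit, and sample the gaps too. Disperse each 100 µl in 900 µl of diluent. Plate triplicate 20 µl drops at total dilutions of 10⁻² to 10⁻⁶, continuing to 10⁻⁸ for turbid agar, and take your blank from an uninoculated plate.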